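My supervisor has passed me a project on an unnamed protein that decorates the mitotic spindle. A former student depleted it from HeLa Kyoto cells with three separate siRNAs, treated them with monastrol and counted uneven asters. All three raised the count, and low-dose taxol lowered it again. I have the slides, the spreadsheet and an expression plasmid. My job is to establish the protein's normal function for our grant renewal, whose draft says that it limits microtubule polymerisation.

The draft goes further than the slides allow. Three siRNAs make me fairly confident about the target, and the rescue implicates microtubule dynamics. Yet I could see all of this after removing a protein that encourages polymerisation. More aster counting will never settle which kind I have, so most of my effort belongs elsewhere.

I will first confirm the starting observation, with three hours of 70 µM monastrol, plus or minus 2 nM taxol, and record the direction as unknown.

Then I will ask how well depleted cells rebuild a spindle. They and their controls get an hour on ice, followed by warm medium and a fixation series. Z-stacks will give me prometaphase spindle volumes. If depletion slows recovery, the draft is probably backwards. I must include unwarmed cells, or I could mistake cold-resistant leftovers for rapid polymerisation.

Meanwhile, I can make protein from the plasmid. My first reaction will contain 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, with tubulin low enough that buffer and BSA traces remain flat at 340 nm. A rising trace could reflect clumps or bundles, so I will look at the filaments by microscopy. An inhibitor would be invisible against flat controls, so I also need a run with enough tubulin to assemble unaided.

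After that comes stability. I will let 12 µM tubulin polymerise for an hour without taxol, with increasing protein up to roughly 5 µM, then chill it for half an hour and centrifuge cold. I will compare pellet/(pellet + supernatant) with the buffer value.

If regrowth and biochemistry match, their answer goes into the renewal. They cannot isolate elongation, so any sentence about plus-end speed requires EB3 comets from mitotic cells.

The draft may yet be right. My doubt traces to a single protein, and other groups' results are inconsistent, which is why I need to check ours directly.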